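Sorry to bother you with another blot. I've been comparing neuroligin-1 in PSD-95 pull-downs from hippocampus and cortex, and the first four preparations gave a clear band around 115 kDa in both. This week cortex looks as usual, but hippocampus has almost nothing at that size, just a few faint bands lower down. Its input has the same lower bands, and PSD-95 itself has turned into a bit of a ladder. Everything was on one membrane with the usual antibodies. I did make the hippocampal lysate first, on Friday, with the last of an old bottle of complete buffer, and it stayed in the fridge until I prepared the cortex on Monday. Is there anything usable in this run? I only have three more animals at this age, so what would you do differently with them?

The cortex is usable alone, but exclude this run from the regional comparison. The hippocampal lysate almost certainly degraded over the weekend in buffer with spent inhibitors, given the fragments in the input and the PSD-95 ladder. Your first four preparations still stand.

For the remaining animals:

1. Dissect both regions together, and snap-freeze them for storage at −80°C if you can't lyse immediately.
2. Lyse them side by side on ice in new buffer, adding protease inhibitors just before use.
3. Start the pull-downs that day, and heat an input aliquot in sample buffer straight away.
4. Confirm that both proteins are intact from one animal before using the other two.

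If four replicates already answer your question, freeze the remaining tissue at the right age as a reserve.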